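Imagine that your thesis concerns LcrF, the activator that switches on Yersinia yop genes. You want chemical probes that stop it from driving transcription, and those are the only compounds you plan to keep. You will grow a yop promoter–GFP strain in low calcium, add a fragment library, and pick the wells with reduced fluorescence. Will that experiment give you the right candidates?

It will. Remember when these reporters let us down: we are hunting secretion inhibitors, and a compound removes a third to a half of secretion without moving the signal. But look at what your thesis asks for. You want transcription stopped, and that lowers the reporter directly, with no feedback from secretion required. So correct fluorescence for cell density, compare it with DMSO, and weed out toxic compounds and quenchers. Use the reporter as planned, and take its hits into your LcrF assays.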